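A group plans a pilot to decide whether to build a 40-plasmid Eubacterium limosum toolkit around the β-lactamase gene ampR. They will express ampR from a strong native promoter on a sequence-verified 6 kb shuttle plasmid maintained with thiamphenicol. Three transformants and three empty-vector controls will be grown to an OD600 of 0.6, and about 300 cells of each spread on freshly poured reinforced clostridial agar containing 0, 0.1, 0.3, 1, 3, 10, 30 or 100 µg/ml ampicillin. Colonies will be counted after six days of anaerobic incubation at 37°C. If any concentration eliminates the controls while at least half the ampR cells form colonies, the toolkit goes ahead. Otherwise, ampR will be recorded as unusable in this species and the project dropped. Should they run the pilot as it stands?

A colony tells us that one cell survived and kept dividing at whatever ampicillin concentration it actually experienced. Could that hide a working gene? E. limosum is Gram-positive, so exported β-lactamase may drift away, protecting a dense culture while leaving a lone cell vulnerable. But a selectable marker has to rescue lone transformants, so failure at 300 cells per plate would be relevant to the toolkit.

Suppose, then, that both strains stop growing at the same dose. Would we know enough to abandon the project? The enzyme might be inactive, or it might work but be unable to save a lone cell from this particular drug. Our plates would look identical, although in the second case another penicillin might give us a usable marker. A broth titration could reveal activity that the plates hide, and a second drug would test whether we can exploit it. Both cost little beside a 40-plasmid project.

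We could not predict their outcome from the design. It is simply an empirical fact that ampR in E. limosum can fail on ampicillin plates, protect against a few µg/ml in broth, and still select on carbenicillin agar. The useful range there is only about 15 to 25 µg/ml, so we need finer steps than threefold to locate it in their strain.

They should expand the pilot before running it, comparing the same transformants and controls on carbenicillin from 5 to 35 µg/ml in steps of five, and testing both drugs in broth. We can keep their colony criterion, but apply it to each drug separately and go ahead if either passes. Failure on ampicillin agar alone would not justify calling the gene unusable.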